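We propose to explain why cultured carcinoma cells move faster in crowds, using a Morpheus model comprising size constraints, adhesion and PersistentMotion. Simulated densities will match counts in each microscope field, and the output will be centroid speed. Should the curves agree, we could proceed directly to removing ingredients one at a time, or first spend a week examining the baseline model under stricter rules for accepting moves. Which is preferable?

Reviewers often object that seeding density misrepresents local density, but your field counts answer that. My concern is that a summary number would certify objects whose physical soundness is never tested. Driven bodies that are free to come apart can cross barriers, producing the desired number by impossible means.

Here the bodies are labelled pixels and the barriers are other cells, so crowded speeds may be inflated. If removing adhesion changed the amount of breakage, you could mistake that for a biological mechanism.

Take the second course, and make the stricter rule ConnectivityConstraint. With PersistentMotion, a rise in speed with density can turn into a decline under this constraint, probably because cells can no longer fragment and interpenetrate. Plot the fragmented fraction against density, repeat the full series with only that addition, and verify single-cell migration. Check whether persistence rises too. Begin removing ingredients only if intact cells still accelerate.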